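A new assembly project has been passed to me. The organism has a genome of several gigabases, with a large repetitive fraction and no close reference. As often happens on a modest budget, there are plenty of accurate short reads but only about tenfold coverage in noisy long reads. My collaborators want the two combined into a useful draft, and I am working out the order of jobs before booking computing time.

I should give DBG2OLC only the short-read contigs that look single-copy and are not tiny. Keeping everything feels cautious, but the contigs are there to reveal which long reads overlap. A collapsed repeat makes reads from distant places look like neighbours, while low-depth errors and very short pieces add little besides noise. Removing an anchor does not delete its sequence from the long reads, so a much smaller input can yield a bigger, more continuous draft.

My order of work is as follows.

1. I make unscaffolded contigs, probably in SparseAssembler, and tabulate length and depth.
2. I plot one against the other and find the depth at which long contigs concentrate. The coverage we ordered is the wrong guide. For a cross-check, k-mer depth is about C × (L − k + 1)/L, where C is coverage after trimming, L is read length and k is the assembler's k-mer size.
3. I cut away contigs of about 300 bp or less and those outside the band, starting at 0.5 and 1.5 times its middle. This may cost most of the entries and something like 40% of the bases. With heterozygosity or a single-copy sex chromosome, I also try a lower floor.
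4. I drop long reads under 1 kb and launch with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Thin coverage is no reason to keep chimeras.
5. I launch an unfiltered twin, because experience from one inbred species cannot predict my gain. Afterwards I tune limits and settings on both N50 and total length, rebuilding compressed reads with `LD 0` for each changed contig file.
6. I carry the winning contig file into consensus and polish with the short reads.
7. I look for inflation from misjoins or duplication using BUSCO and remapped reads, which should pair properly and show unimodal depth and insert sizes. Even a good result will lack many repeats.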